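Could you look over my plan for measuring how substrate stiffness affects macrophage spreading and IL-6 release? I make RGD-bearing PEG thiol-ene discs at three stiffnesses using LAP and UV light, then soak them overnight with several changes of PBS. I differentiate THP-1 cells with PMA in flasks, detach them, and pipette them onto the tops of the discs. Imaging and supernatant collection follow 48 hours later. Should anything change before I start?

Go ahead with differentiating in flasks and seeding onto the discs. Splitting one batch of macrophages gives every stiffness the same starting population.

The order becomes a concern when cells are mixed into the precursor and sit there during photopolymerization. Pre-differentiated THP-1 cells can survive that poorly, perhaps because of radicals, so they are better embedded as monocytes and given PMA afterward. Laboratories differ on this, and anyone embedding cells should check with a live/dead stain. Your discs are cured and washed before any cell touches them, so your macrophages never undergo encapsulation.

Detach the cells gently, count the viable ones, and seed equal numbers per unit area in PMA-free medium. Allow the same attachment time on every disc, then rinse off loose cells in the same way. At 48 hours, collect the supernatants, measure spread area, and count live attached cells. Divide the amount of IL-6 by that count, since a surface that retains more cells could otherwise appear more inflammatory.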